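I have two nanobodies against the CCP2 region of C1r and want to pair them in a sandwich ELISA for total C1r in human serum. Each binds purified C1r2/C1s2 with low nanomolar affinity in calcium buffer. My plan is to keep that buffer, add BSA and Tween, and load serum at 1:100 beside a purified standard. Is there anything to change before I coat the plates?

Change the diluent. Use PBS with 0.05% Tween-20, 0.5% BSA and 5 mM EDTA, without added calcium, for both the 1:100 serum and the standards. Nearly all serum C1r is held with C1s and C1q in calcium-dependent C1, which probably hides your epitopes. EDTA takes that complex apart. Your affinities were measured without C1q, so they cannot promise a serum signal, and dilution alone can fail even when equilibrium calculations predict dissociation. The evidence is limited, so run serum and purified C1r with and without EDTA. A gain confined to serum indicates unmasking.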